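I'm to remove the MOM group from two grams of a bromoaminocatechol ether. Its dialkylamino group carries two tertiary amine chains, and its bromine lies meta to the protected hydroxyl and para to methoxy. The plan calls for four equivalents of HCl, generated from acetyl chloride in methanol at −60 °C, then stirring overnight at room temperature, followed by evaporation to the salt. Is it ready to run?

The obvious worry is that the amines will soak up the acid, but three nitrogens still leave one equivalent spare.

What makes me pause is strong acid meeting an electron-rich aryl bromide. A reagent chosen for one bond can alter others, provided that a second susceptible site exists. With bromine para to the emerging phenol and ortho to the amino group, HCl can give both debrominated arene and aryl chloride, probably by protonating the carbon that holds bromine. That isomer calls for HBr, made from acetyl bromide in methanol.

My bromine, though, is meta to the hydroxyl, which does little to activate that carbon, and this regioisomer is known to come through methanolic HCl in high yield. I'll run the plan as written, follow the disappearance of starting material, and evaporate to collect the hydrochloride.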